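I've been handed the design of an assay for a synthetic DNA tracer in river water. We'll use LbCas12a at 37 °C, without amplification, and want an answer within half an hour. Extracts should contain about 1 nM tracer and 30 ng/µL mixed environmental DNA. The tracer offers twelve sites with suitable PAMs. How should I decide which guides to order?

What strikes me is that one small pool of enzyme must serve a rare substrate amid plentiful alternatives. Rivals use up its working time, and how they behave can matter as much as their abundance. When DNA breaks are labelled for microscopy, natural nucleotides leave some ends dark, probably because they are added faster than fluorescent ones.

My rivals are environmental sites with a PAM and a seed match. A guide chosen in buffer could respond too late, making us miss tracer. Counting those sites wouldn't be enough either. With AsCas12a, equally frequent decoys slow guides by severalfold different amounts. Purine-rich, low-GC seeds tend to fare best, and pyrimidine-rich ones, especially uracil-rich ones, worst.

For my enzyme and river DNA, that is only a suspicion. I'll shortlist guides with at least five purines, mostly adenine, in the first eight spacer bases, and include one uracil-rich comparator. I'll run triplicates with and without tracer-free river DNA, subtract no-target controls, and choose the shortest half-time in river DNA.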